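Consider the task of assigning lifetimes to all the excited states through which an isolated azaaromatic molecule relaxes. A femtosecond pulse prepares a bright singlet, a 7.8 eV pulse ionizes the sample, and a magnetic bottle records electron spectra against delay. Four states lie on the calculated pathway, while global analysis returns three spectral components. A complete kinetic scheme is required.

Establish which states are detectable before matching components to them. A fit omits an invisible state without warning, even when that state is the bottleneck. Because ionization favors ejecting the excited electron while leaving the other occupations unchanged, exceeding the first ionization threshold is not sufficient.

Begin with the dominant configuration of each state. Calculate the triplets in their own right, since one without a low-lying singlet equivalent may have a deeper hole than any observed singlet. Next, remove the excited electron and estimate the electron kinetic energy:

eKE ≈ E(probe) − [E(correlated cation) − E(excited state)].

Both state energies refer to the excited state's geometry. When eKE is marginal or negative, repeat the experiment with extreme-ultraviolet light and search at high binding energy. Direct evidence for this explanation of missing steps is limited, and that search tests it. Transient absorption in an alkane, with an identical pump, offers a more accessible check on the sequence, although its rates belong to the solution. Cover the few-picosecond range closely in both measurements.

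When all channels are amply accessible, consider rapid decay or overlapping spectra.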